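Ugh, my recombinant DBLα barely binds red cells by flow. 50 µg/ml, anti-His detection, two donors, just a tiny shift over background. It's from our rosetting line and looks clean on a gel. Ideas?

My best bet is the protein, since a clean gel says little about folding in a domain with this many disulfides. I'd check these in order:

- It may be misfolded or truncated. Compare reduced and non-reduced lanes and run size exclusion, looking for a monomer. If it's aggregated or lacks the NTS or final cysteines, make the complete NTS-DBLα, secreted from insect or mammalian cells or expressed in SHuffle.
- Binding may be washing off, or the tag may be hidden. Titrate from 25 to 400 µg/ml in PBS with 1% BSA and keep washes brief and cold. Try precomplexing with anti-His at about two proteins per antibody for avidity, or detect with a polyclonal.
- Your donors may be poor binders. Use fresh, heparin-free cells that rosette well with your line, including group A, which many variants prefer. Add 10% human serum if the rosettes need it.
- It may be the wrong variant. Confirm that this var dominates in rosette-enriched rings and falls in the depleted fraction. If another var is also abundant and enriched, test its NTS-DBLα too, even if non-rosetting parasites transcribe a little of it. Cultured cells may occasionally display two PfEMP1s, so a nonbinding passenger can be enriched along with the adhesin.

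The quickest discriminator is one titration alongside a known binding domain, a nonbinding His-tagged protein and antibody alone. If the positive control fails too, fix the assay. A dose-dependent shift that heparin abolishes is probably real, provided your rosettes are heparin sensitive.

If flow stays marginal, display the domain on COS-7 cells or beads and score red cell attachment.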